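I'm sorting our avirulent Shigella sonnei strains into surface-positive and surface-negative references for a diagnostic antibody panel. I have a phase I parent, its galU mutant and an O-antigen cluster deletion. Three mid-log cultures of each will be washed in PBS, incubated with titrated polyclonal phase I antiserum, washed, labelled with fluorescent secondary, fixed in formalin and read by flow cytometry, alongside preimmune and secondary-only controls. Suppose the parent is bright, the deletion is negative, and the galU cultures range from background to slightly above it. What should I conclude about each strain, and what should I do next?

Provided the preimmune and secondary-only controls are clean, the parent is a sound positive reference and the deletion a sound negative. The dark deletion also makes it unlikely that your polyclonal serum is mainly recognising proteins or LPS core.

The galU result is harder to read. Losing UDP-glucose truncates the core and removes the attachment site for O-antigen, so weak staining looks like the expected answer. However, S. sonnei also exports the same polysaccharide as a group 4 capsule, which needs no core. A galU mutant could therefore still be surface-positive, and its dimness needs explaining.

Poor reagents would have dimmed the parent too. Does the parent hold its antigen in the same way as the mutant, though? Its LPS-linked chains are firmly anchored, so it would stay bright even if every wash removed capsule. The mutant would have only capsule, and your cells go through all their washes before meeting fixative. Uneven loss of a loose coat could give just this weak, variable signal. The phase I repeat carries a free amino group, so formaldehyde applied first might cross-link it in place. It might also alter the epitope, which makes a direct comparison worthwhile.

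Accept the parent as positive and the deletion as negative, and leave galU unclassified. Split fresh cultures of all three strains. Stain half as before, and gently pellet the rest straight into dilute formalin in PBS, letting it fix before any washing. Keep the preimmune and secondary-only controls under both treatments. If prefixed galU cells brighten while the deletion and controls stay dark, list the mutant as surface-positive but sensitive to handling. Otherwise, leave it off the panel.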